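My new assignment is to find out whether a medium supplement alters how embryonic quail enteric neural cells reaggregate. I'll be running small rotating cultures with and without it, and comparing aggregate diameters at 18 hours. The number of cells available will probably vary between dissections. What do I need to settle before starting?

Above all, I must start every tube at about 0.3 million cells/ml. Diameter changes little across 0.17–0.5 million, but 0.67–1.0 million produces smaller aggregates in much greater numbers, so loading whatever I harvest could mimic a supplement effect. Whether that comes from clusters competing for cells or from exhausted medium is unresolved, and the same precaution covers both. I'll count and dilute each preparation, then hold incubation time, rotation speed and cell composition equal across the groups.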